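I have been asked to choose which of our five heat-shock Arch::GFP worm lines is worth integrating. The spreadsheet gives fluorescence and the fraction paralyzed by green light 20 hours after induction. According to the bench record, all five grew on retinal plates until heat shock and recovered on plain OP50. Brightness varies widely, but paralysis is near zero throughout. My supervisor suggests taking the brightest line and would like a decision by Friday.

I cannot rank function from these scores. Free retinal probably ran short within about 6 hours, well before the roughly 12 hours Arch needs, so even an excellent line would keep crawling. Brightness does not tell me whether the protein is loaded. I will induce again, recover all five on bacteria with 500 µM retinal in darkness, and compare paralysis across light intensities at 20 hours. Because that depletion time is only inferred, I will also feed retinal to some plain-plate worms for 3 hours and see whether they respond. Then I will choose.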